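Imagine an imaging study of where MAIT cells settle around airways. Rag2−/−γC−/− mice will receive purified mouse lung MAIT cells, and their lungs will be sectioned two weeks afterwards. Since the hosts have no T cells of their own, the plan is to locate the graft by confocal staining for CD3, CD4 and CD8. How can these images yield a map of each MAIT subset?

Start with what produces a CD3+ cell in the image. It descends either from a MAIT cell or from a conventional T cell carried through the sort. The fraction wrongly labelled MAIT is therefore C/(C + M), where C and M are the conventional and MAIT numbers at harvest. Across the graft, this rises from below 0.01 to nearly 0.1 in two weeks. Coreceptor stains cannot separate the populations, so C must be reduced in the animal.

Inject 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on day 2, repeating once on day 5 or 6. One might predict that M would then contain only double-negative cells. However, C becomes undetectable while M still includes CD4+, CD8+ and double-negative cells, and eventual MAIT frequency changes little.

Verify both terms by tetramer cytometry in treated and untreated recipients of one sort, comparing purity and absolute subset counts at two weeks. If sections lack coreceptor signal, exclude masking by residual antibody before inferring loss. With purity confirmed, image treated lungs and map all three subsets.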